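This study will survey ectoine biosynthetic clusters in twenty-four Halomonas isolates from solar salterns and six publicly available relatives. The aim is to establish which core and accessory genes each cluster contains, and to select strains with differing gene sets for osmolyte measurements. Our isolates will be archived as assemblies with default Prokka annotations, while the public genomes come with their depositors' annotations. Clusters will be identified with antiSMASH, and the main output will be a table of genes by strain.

Input. All thirty genomes will enter antiSMASH as unannotated DNA. Default Prokka rejects coding sequences that overlap predicted RNAs, regardless of strand, so one short tRNA call is enough to remove a whole enzyme gene. antiSMASH carries that omission forward, and our table would report a loss. The rule applies in Halomonas as in any other bacterium, although we cannot say beforehand whether it touches these clusters. Deposited annotations can contain the same omissions and will also be set aside.

Gene calling. Each genome will be run with the same software version and settings:

`antismash --taxon bacteria --genefinding-tool prodigal --output-dir H01 H01.fasta`

Matching. Equivalent genes will be identified from protein similarity and their order within the cluster. Archive locus tags will then be attached by coordinates and strand.

Absences. For every gene not found in a strain, the protein from its nearest relative will be searched against the whole assembly with tblastn. No absence will be reported without this confirmation.

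Archive check. We will also run antiSMASH on the Prokka GenBank files and compare the two sets of cluster genes by coordinates. Particular attention will go to predicted RNAs, and to any lone tRNA occupying a space large enough for a gene. Identical lists will show that the archived annotation is unaffected in that region.

Conflicts. Close homologues at the same position will count as support for a recovered gene. An opposing tRNA with poorly paired stems and more conventional counterparts elsewhere in the genome will be noted as possibly false, but its status will not alter the gene's score. Any claim about enzyme activity will rest on a separate assay.

Selection. Genes with close homologues found only in the FASTA runs will be scored as present and flagged. Strains will be chosen for osmolyte measurements from the differences that remain.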